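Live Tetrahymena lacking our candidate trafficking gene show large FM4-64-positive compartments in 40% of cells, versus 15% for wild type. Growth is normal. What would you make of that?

It's a plausible trafficking phenotype, and my first guess would be slower processing of food vacuoles, the commonest large FM4-64 compartments in Tetrahymena. Normal growth doesn't argue against that, because rich medium can hide substantial defects. However, 15% of wild type have them too, so you may be seeing more of a normal structure or an effect of mounting.

I'd consider these explanations:

1. Food vacuoles may be maturing or being expelled slowly. Feed fluorescent beads or dilute India ink for ten minutes, wash, and sample at 0, 30, 60 and 120 minutes. Normal loading with delayed clearance supports this, while higher initial loading suggests increased feeding.
2. The compartments may be forming on the slide. Immobilized cells can develop apparent multivesicular phagosomes that collect FM4-64, increasingly with time under the coverslip and especially in polyethylene oxide. Compression and low oxygen may contribute. Your gap could arise if mutant slides sat longer or the mutant is more sensitive. Look for smaller vesicles inside the compartments, and if their frequency grows with time after mounting, use spacers and fresh slides.
3. Endosomes or lysosomes may be enlarged. Look for compartments that stay bead-free during continuous feeding but fill with dye after a five-minute, 5 µM pulse and chase. LysoTracker Green will show whether they are acidic.
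4. The contractile vacuole may be emptying poorly. This is worth pursuing if there is a single posterior compartment, and a minute or two of video will show whether it cycles.

I'd start by matching log-phase cultures for density, labeling with FM4-64 plus beads, and imaging within five minutes of mounting and again at 30 minutes, alongside a fresh mount from the same labeled tube. That one experiment tests both compartment identity and slide stress. Count cells with multivesicular structures here, although you'd exclude them from endosome measurements, since an excess in freshly mounted mutants may be your phenotype.

Score about 100 cells per strain blind in each of three independent experiments, treating the experiment as the replicate. Record compartment number and diameter per cell, because a small size shift across your cutoff for "large" can produce a big change in percentage.

If the difference holds, check a second independent clone and rescue with the wild-type gene. Also confirm by qPCR or RT-PCR that the knockout is complete, since residual macronuclear copies could explain why only some cells are affected.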